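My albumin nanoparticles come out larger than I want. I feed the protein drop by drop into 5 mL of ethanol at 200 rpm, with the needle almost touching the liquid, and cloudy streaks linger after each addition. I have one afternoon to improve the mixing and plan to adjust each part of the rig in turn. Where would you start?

Change needle elevation and stirring together. Raising the needle at 200 rpm could show nothing, leading you to discard a powerful adjustment. With brisker circulation, a few centimetres of free fall can speed mixing around five- to eightfold, comparable to or better than doubling rpm (three- to fivefold).

Spend the afternoon on all nine combinations of 0, 2 and 3.5 cm with 200, 400 and 800 rpm. Video four indicator drops at each and compare times to even colour, since the gains depend on your flask. Then check particle size and recovery.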